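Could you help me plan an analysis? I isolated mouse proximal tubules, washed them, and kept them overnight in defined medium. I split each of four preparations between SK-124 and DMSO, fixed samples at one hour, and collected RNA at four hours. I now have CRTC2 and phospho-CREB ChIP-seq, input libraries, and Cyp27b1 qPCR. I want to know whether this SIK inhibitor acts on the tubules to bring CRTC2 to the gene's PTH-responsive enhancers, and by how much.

A hasty result could overstate the recruitment, because CRTC2 occupancy in DMSO may be near background, and dividing by a few reads gives a large, unstable ratio.

The attribution is straightforward here. In a dosed mouse, some SIK inhibitors can raise circulating PTH and add a hormonal response, which calls for serial hormone measurements and an unrelated inhibitor. The evidence for that rise is mixed, so check serum if you ever move into animals. You added the drug to washed tubules, with no parathyroid glands to secrete PTH. The ordinary comparison with DMSO therefore answers your question.

1. Align and filter all libraries identically, and confirm that replicates agree and that known CREB sites are enriched over input.

2. Define the Cyp27b1 enhancer intervals before looking at treatment differences, and use the same intervals for every sample.

3. Count reads in each interval and normalize the libraries, handling each antibody separately.

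4. Within each preparation, calculate fold change as normalized SK-124 read density divided by normalized DMSO read density. Summarize the four log ratios with a mean and confidence interval.

5. Inspect the raw counts. Wherever DMSO is close to background, show both densities and say that the fold change is poorly determined.

6. Analyze phospho-CREB the same way. The pathway predicts CRTC2 recruitment with little change in phospho-CREB, because SIK inhibition frees CRTC2 downstream of protein kinase A.

7. Normalize Cyp27b1 mRNA to stable reference genes and compare the paired samples. Four hours is a reasonable time, since mRNA accumulates after the chromatin changes.

If CRTC2 and the transcript both rise, report that SK-124 acts on the tubules to recruit CRTC2 and induce the gene, as expected from SIK inhibition. State the size of the effect for these enhancers at the concentration and time you used.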